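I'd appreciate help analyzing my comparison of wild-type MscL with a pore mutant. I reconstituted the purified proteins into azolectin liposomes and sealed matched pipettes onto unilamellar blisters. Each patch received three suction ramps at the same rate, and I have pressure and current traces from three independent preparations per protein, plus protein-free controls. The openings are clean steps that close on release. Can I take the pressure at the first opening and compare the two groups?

Yes, that reading suits your experiment. Early ramps can mislead in patches on intact mammalian cells, where the cytoskeleton probably resists stretch and small partial responses can conceal a difference until suction has been repeated. Your membranes consist of lipid and purified channel. They have no cytoskeleton to loosen, so you can score from ramp one without extra cycles or separate response classes.

1. Code the files so that you cannot tell which protein you are scoring.
2. Exclude sweeps with an unstable seal or a current that stays off baseline after release. Apply the same rule to both groups.
3. Confirm that the protein-free patches show no comparable steps across your pressure range.
4. On each accepted ramp, read the measured pressure at the first clear channel opening. If nothing opens, record that along with the highest pressure reached.
5. Average the accepted ramps to obtain one threshold per patch. The three ramps are repeated measurements of the same membrane.
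6. Plot the patch means by protein and preparation. Estimate the difference with a confidence interval, accounting for patches that share a preparation.

Check that lipid composition and protein-to-lipid ratio were the same for both proteins. Lipids affect gating, and a patch holding more channels tends to show its first opening sooner. Your matched pipettes are also important, because a wider patch experiences more tension at the same suction.

For a rough comparison with published tensions, use τ = γ + rP/2. Take γ, the membrane–glass adhesion, as 1.6–3.7 mN/m, approximate r by the tip radius and convert suction P at 133 Pa per mmHg. Present this as an estimate, since you have not measured the actual curvature.

If the mutant consistently opens at lower suction under these matched conditions, you can report it as more sensitive.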